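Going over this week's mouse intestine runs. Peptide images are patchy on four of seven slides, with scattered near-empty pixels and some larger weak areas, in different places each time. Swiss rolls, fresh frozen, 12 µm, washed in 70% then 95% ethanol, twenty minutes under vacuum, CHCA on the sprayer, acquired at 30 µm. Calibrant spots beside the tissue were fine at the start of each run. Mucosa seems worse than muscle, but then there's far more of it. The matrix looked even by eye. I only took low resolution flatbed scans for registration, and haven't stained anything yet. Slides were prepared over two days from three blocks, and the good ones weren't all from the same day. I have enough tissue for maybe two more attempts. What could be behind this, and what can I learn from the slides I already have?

My best bet is physical damage to the sections, with fine cracks or lost villi giving the empty pixels and lifted areas giving the larger weak patches. Mucosa is fragile and can split as it dries after ethanol. Next come uneven washing or matrix deposition, including suppression by mucus, gut contents or any OCT. Instrument drift is less likely, although initial calibrants don't exclude it.

Start by photographing all seven slides at 10x to 20x with the matrix on, looking at crystals, cracks and laser marks. Then reacquire a small weak area and a good one, using unablated material if possible. Recovery of the weak area suggests an acquisition fault. Only then strip the matrix in 70% ethanol, stain with H&E and overlay on the unnormalised TIC images, remembering that staining can add damage. Keep one bad slide unstained.

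Empty pixels over fissures with matching edges indicate shrinkage, whereas missing pieces suggest poor adhesion and parallel tears suggest cutting. Strong matrix peaks without peptides mean absent tissue or poor extraction. If matrix peaks vanish too, suspect coverage, suppression or charging over lifted tissue. Peaks spaced 44 Da apart suggest OCT, and weakness that follows acquisition order points to the instrument. Also sort the slides by block, since one badly frozen block could span both days.

For lifting, use polylysine-coated ITO slides, thaw-mount fully and dry before washing. For cracks, add a final absolute ethanol step. Gentler drying alone may not help, since the receding liquid pulls on the tissue at any speed. If cracks still open during drying, fall back on CO2 critical point drying, which avoids that pull, loading the slide still wet with alcohol. Intestine usually doesn't need it, so check that it improves morphology and keeps your peptide signal. For intact but weak tissue, use fresh washes, add a second 70% step and check the sprayer flow. A peptide standard in the matrix will map any remaining suppression.

Spend the first attempt on a few adjacent sections from your best block, comparing the current method with the indicated fix and photographing after every step. Save the second for the real run.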